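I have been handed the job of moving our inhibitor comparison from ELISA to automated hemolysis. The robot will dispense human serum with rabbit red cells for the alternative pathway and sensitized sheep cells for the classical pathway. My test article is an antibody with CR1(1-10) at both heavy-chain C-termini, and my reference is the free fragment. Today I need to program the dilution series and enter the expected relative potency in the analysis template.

My first thought is to enter two, one for each CR1 unit, but I need an entry per pathway. The paired units probably bind neighboring C3b molecules, and changing the readout should preserve that advantage. For monomer IC50 divided by fusion IC50, in moles of intact protein, I expect roughly 6 to 12 with rabbit cells and about two with sheep cells. I will center the fusion dilutions accordingly, capture both plateaus and check these expectations with verified material. A twofold result with rabbit cells would send me looking for clipping.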